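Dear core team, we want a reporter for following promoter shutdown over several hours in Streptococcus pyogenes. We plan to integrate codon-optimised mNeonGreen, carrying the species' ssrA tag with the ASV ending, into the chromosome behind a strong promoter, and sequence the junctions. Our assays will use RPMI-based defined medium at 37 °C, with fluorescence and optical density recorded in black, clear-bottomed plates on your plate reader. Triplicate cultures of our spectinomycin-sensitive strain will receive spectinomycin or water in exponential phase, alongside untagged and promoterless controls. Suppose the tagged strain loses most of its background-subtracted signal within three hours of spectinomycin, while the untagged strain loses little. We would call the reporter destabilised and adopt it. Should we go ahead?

Several things besides proteolysis could dim a fluorescent protein in this organism, so I'll work through those first. S. pyogenes ferments glucose to lactic acid, and acidification can reduce fluorescence. But the untagged strain carries the same fluorophore in the same medium and receives the same drug. If it stays bright, acid quenching is a poor explanation for the tagged strain's loss. The same comparison covers photobleaching and settling, while optical density should flag substantial lysis in either strain.

Chromophore maturation needs oxygen, which could be limited in a static culture. However, delayed maturation after translation stops would add signal and tend to conceal decay. Incomplete inhibition by spectinomycin would also work mainly against the result you describe. Growth dilution cannot explain it either, because dividing cells do not reduce the total fluorescence in a well.

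I also wonder whether the tag will be recognised, since the ASV variant comes from work in other bacteria and its effect depends on the host's proteases. You are using the species' own tag sequence, though, and testing that very question directly. A strongly degraded reporter might be too dim over the medium's background, but the promoterless control will reveal that, and your supposed result already requires a measurable starting signal.

Lastly, stopping all translation is different from silencing one promoter. It removes competing protease substrates and halts protease synthesis, so the decay rate may differ somewhat in growing cells, where lingering messenger RNA will also add a lag. That would matter for extracting exact shutdown times, but much less for calling the protein destabilised and following changes over several hours.

I would go ahead as planned. If the tagged strain loses most of its signal while the untagged strain holds steady, I'm fairly confident that tag-dependent degradation is responsible, and the risk in adopting the reporter for this purpose is low.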